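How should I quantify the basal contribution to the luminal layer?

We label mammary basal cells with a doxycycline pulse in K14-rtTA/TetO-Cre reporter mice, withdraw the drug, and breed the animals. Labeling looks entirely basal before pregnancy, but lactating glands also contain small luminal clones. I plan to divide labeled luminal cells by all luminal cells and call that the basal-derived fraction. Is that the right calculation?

That fraction could consist entirely of background. During pregnancy, this driver can recombine the reporter in luminal cells without doxycycline, and inspecting virgins cannot reveal an event that happens later.

1. Breed mice that carry every transgene but have never received doxycycline. Harvest them at the same stage and parity as your traced mice. This is the essential control.
2. In each animal, record luminal clones per amount of epithelium, clone sizes and the labeled luminal fraction.
3. Subtract the never-induced mean from the induced mean, treating each mouse as one replicate.
4. Inspect each clone for labeled basal neighbors. Their absence favors a luminal origin, while their presence says little if most basal cells are labeled.
5. If an excess remains, remember that the pulse may have marked rare luminal cells. Label the luminal lineage almost completely in separate mice and look for dilution by unlabeled cells, scoring ducts and alveoli separately.

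The leak is only qualitatively documented, so you need your own colony's rate. Until then, report the clones as probable doxycycline-independent recombination.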